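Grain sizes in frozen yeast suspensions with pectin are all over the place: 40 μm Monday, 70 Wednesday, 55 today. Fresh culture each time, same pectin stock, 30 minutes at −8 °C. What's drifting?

The culture is my first suspect, since it changes each time. In order, I'd check these:

- Cell density and carried-over sugar, ethanol and salts affect grain growth. Harvest at the same growth stage, wash twice, and resuspend to a fixed density in one buffer.
- Sample temperature or thickness may vary. Check the stage against water's melting point, use a fixed volume, and seal the coverslip.
- Pectin can degrade or gel with calcium. Use single-use aliquots and keep the pH constant.

For three days, run buffer, pectin alone, yeast alone and yeast with pectin in triplicate. Drifting buffer implicates the stage or technique, drifting pectin alone implicates the stock, and drift only with yeast implicates the culture. If only the mixture drifts, the cells might be changing pectin's effect on ice, which a density series with and without pectin would test. If same-day replicates scatter just as widely, measure more grains, at least 100 per sample.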